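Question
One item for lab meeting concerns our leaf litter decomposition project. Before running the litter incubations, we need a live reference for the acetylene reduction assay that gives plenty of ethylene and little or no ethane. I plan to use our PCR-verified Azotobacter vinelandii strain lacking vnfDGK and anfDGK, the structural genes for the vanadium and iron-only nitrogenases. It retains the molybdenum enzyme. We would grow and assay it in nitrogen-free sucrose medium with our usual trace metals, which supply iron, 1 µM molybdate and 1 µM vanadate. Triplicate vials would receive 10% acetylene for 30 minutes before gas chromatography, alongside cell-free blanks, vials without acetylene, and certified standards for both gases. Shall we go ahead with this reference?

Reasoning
Let's see what could make this strain give ethane, or too little ethylene. The usual sources of appreciable ethane are the vanadium and iron-only nitrogenases, and you have removed the structural genes for both. Even if the culture ran short of molybdenum and switched on their regulators, it could not build either enzyme.

The vanadate deserves a second look, because those deletions leave the accessory genes for making the vanadium cofactor. Could that cofactor end up in the molybdenum protein and change its products? Such hybrids can make ethane, but that is a concern under molybdenum starvation. From what I know of Azotobacter, it scavenges molybdate very efficiently, and 1 µM is enough to support the molybdenum enzyme and repress the alternative systems. With the proper cofactor available, I see no reason to remove vanadate, and that concentration should not be toxic.

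Might the deletions cost you activity? With molybdenum present, the wild type relies on the same enzyme your strain retains, so I would expect little difference. Nitrogen-free medium promotes its expression, sucrose supports the respiration it needs, and iron is supplied. Growing and assaying in the same medium also avoids a nutritional shift. Sealing the vials does limit oxygen, and acetylene blocks nitrogen fixation, but 30 minutes is short for an ordinary culture, and you need a strong signal rather than a maximal rate. Ten percent acetylene should provide that.

That leaves gas that did not come from nitrogenase. Acetylene can carry ethylene and ethane as impurities, and stoppers can release hydrocarbons, but your cell-free blanks would show both. The vials without acetylene cover anything the cells make independently, while the certified standards establish that you can separate and detect the two gases. A trace of ethane would still meet your requirement.

I am quite confident this will give plenty of ethylene with little or no ethane, so go ahead with the reference as you have described it.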